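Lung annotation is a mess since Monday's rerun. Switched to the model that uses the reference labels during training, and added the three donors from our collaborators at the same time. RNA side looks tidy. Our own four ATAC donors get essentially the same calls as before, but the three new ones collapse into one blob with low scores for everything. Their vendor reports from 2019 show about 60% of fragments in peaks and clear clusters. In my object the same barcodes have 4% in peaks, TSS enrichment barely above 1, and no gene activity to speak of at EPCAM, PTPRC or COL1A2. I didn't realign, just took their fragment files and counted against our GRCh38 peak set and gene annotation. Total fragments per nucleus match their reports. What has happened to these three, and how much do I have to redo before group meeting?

Almost certainly their fragments are on hg19 and you counted them against GRCh38. That preserves fragment totals but misplaces peaks and promoters. The new model cannot affect TSS enrichment, and your own four donors should be fine.

1. Confirm the build in the vendor report, or recompute TSS enrichment for one donor with an hg19 annotation. It should jump back to normal.
2. Ideally, get the FASTQs and rerun those three through Cell Ranger ATAC with your GRCh38 reference, allowing several hours to a day each.
3. If time is short, lift the fragments over with liftOver or CrossMap and the hg19ToHg38 chain. Keep the barcode and count columns, then sort, bgzip and tabix index. You should lose only a few percent.
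4. Recount peaks and gene activity for those three, checking that TSS enrichment and markers recover. Fragments in peaks may fall somewhat short of 60% because you are using your own peak set.
5. Rerun LSI, integration and label transfer on all seven, since the bad counts went into Monday's fit. Recall peaks only if the new donors bring populations yours lack.

If that won't finish before group meeting, show your four donors from the earlier run and say the other three are being reprocessed. Ask for the FASTQs today, as finding 2019 data may be the slowest step.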